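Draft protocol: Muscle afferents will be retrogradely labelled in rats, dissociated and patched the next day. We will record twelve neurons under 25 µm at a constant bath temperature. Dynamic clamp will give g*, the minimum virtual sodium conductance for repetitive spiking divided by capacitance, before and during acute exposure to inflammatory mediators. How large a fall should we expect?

Comments: The outcome is a distance to a threshold, and the entry criteria may determine how much distance there is. A push towards a fixed destination registers weakly in subjects that are almost there already.

That describes small afferents, which need little help to fire repetitively. Expect a fall of around a tenth, easily lost in scatter and misread as indifference to inflammation. On limited evidence, larger muscle afferents fall by nearly half, so revise as follows.

1. Recruit transiently spiking neurons above 30 µm, with spares for those that cannot be converted before the clamp becomes unstable.
2. In each condition, reset to −65 mV and raise the conductance, rechecking rheobase, until a two-second rheobasic step evokes more than three spikes.
3. Score zero if mediators alone suffice, and retain the cell.
4. Analyse absolute differences, because zeros break log ratios.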